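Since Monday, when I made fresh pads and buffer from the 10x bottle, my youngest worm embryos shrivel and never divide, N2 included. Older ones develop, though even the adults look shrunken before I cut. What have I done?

Your buffer is almost certainly too concentrated, quite possibly because the 10x went in undiluted. The youngest embryos lose water because their permeability barrier hasn't formed, while older ones are sealed. Shrunken adults suggest a large error.

Discard Monday's buffer and any pads or agarose made with it. Check the stock for crystals, then mix 10 ml with 90 ml of water and make fresh 2% pads. Put a few adults in drops of the old and new buffer on plain glass. If only the old one shrinks them within about ten minutes, you have your answer.

If both do, suspect the stock and borrow some working buffer while you remake it. Standard egg buffer is 118 mM sodium chloride, 48 mM potassium chloride, 2 mM each of calcium and magnesium chloride, and 25 mM HEPES at pH 7.3, about 340 mOsm. If neither does, look for evaporation from your dissection drop, or agarose that was made in 10x or boiled down.

Before resuming experiments, watch a few N2 zygotes with visible pronuclei go through first cleavage. Embryos still in meiosis can struggle even in correct egg buffer and do better uncompressed in Shelton's growth medium. I'd also repeat anything recorded since Monday, including the embryos that developed.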